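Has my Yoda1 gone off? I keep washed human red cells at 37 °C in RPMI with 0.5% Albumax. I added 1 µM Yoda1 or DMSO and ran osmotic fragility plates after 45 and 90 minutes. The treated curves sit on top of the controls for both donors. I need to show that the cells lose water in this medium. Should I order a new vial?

Most people would replace the stock or wait one more hour, but even good Yoda1 should give overlapping curves for about 3 hours here. In RPMI/Albumax, 1 µM takes around 6 hours to cause detectable dehydration. The familiar half-hour response belongs to saline with 2 mM calcium. RPMI has only 0.42 mM, which probably limits potassium loss through the Gardos channel.

Repeat with samples at 0.5, 3, 6 and 24 hours, each paired with DMSO cells from that donor. Test your vial alongside by giving 1 µM for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4.

Fit a four-parameter sigmoid to each curve to find C50, the tonicity at half-maximal lysis, and subtract the control value from the treated one. A negative difference indicates dehydration. If the saline cells shift, keep the vial. If they don't, check both drug and assay.

The six-hour figure has limited evidence behind it, so add intermediate samples once you have bracketed your own onset.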